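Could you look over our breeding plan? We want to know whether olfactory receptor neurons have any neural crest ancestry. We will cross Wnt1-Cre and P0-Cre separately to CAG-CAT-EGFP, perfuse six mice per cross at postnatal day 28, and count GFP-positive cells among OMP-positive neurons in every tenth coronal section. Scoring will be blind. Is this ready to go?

Not quite, because both crosses deliver their answer through the same transgene. When two sources have a gap in common, they can match perfectly and still be incomplete. Surveys of medicated cattle feed meet this problem: mill invoices and farmer interviews can identify exactly the same herds, while both omit products bought directly from veterinarians.

Your drivers are those two sources, and a descendant that fails to turn green is the unrecorded purchase. You could end up confidently denying a real contribution.

In fact, CAG-CAT-EGFP can label basal and supporting cells with either driver while showing no receptor neurons, although P0-Cre with ROSA26-lacZ reveals some. Reports from other groups are mixed, so find out what happens in your colony.

Add ROSA26-lacZ crosses now. Detect both reporters with antibodies, setting thresholds on Cre-negative tissue. Also activate each reporter with a germline Cre, and count labelled OMP-positive cells at day 28. If the fraction is well below 100%, blank neurons tell you nothing. That control only tests expression, so before believing a negative, also establish that the reporter recombines when your drivers are active.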